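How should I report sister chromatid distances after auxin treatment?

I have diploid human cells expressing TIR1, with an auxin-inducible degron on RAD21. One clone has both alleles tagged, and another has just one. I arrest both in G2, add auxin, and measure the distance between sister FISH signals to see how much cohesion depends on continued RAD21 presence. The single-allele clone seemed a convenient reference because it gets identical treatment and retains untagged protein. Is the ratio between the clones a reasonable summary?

First replace your reference with cells in which no RAD21 is destroyed. Use the same tagged genotype without TIR1, treated with auxin. Vehicle-treated cells of each clone can also serve if you verify that the degron isn't leaky.

Your single-allele clone established cohesion using both tagged and untagged RAD21. Auxin then removes some of the complexes already holding sisters together. A cell that had only one working allele from the outset never suffers that loss, so tolerating reduced dosage would not guarantee protection here. If your reference loosens too, the ratio understates the effect. With cohesin, such a baseline can conceal around half of a phenotype.

Calculate the change in distance for each clone against its own undegraded control, across independent experiments. Present the doubly tagged clone as full depletion and the other as partial depletion. Also give auxin to untagged TIR1 cells to check toxicity.

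The evidence for intermediate phenotypes comes from fly oocytes, and other labs' findings are mixed. Your single-allele clone, with and without degradation, will show whether it applies here.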